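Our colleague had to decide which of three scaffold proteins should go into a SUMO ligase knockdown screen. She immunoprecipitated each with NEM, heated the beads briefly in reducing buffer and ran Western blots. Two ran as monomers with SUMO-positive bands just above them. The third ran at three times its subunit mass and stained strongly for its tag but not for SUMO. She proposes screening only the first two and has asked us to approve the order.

The third protein cannot be excluded yet. An oligomer that survives SDS can hide SUMO on the membrane while leaving its tag accessible. She should incubate portions in reducing 2× SDS loading buffer, trying 5, 15, 30 and 60 minutes at 95°C, and choose the mildest treatment that turns nearly all trimer into monomer. She should then probe beside the routine preparation, looking 15–20 kDa above the monomer. How often masking occurs is unknown, so this check should decide the order. A blank counts only if monomer accumulated and a SUMO-positive control worked.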